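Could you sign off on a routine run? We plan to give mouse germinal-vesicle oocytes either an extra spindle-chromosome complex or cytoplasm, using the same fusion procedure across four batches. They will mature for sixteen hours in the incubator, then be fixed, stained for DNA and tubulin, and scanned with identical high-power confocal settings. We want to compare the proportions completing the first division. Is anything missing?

Strong illumination of manipulated and control cells does make me pause. Matching a measurement between groups doesn't match its harm if one group has become more fragile. In live movies, oocytes with added chromosomes may stall because they tolerate imaging badly, making the transfer seem to stop division by itself.

For that to happen, the imaging has to reach a cell that has yet to divide. Yours will mature in the incubator and be fixed before they meet either stain or laser. Scanning cannot change whether they divided, so this source of false arrest is absent.

Run it as written. Fix both groups at the same time, code the slides, and score polar bodies along with chromosome segregation. Then compare the proportions within each batch and report the difference with its confidence interval.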